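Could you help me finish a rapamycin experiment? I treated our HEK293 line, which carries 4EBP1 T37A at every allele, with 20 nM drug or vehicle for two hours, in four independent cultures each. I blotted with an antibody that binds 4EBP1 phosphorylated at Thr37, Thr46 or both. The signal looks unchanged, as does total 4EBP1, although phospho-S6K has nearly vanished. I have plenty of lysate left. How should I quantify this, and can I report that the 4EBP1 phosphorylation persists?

Ordinary densitometry will answer your question.

This antibody can mislead when both sites are available. A doubly phosphorylated molecule that loses one phosphate still binds, so a fall in the double form can be hidden by a rise in the single form. Resolving that takes peptide capture and mass spectrometry against isotope-labelled partners. Your cells, however, have alanine at position 37 in every copy. They cannot make the double form, and your signal reports Thr46 alone.

1. Run a dilution series of vehicle lysate, and choose a loading at which both phospho and total signals are proportional to the amount loaded. A saturated band can look flat whatever the drug does.
2. Load equal protein from all eight samples on one gel, keeping each treated culture beside its control. Prepare a duplicate gel for total 4EBP1, and check both transfers with a protein stain.
3. Include a phosphatase-treated aliquot to confirm that the signal depends on phosphorylation.
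4. Probe, image without saturation and subtract local background. Measure the whole cluster of 4EBP1 bands, because phosphorylation elsewhere on the protein can change its mobility.
5. Correct each lane for loading, then divide phospho signal by total 4EBP1. For each pair, calculate fold change = treated ratio / vehicle ratio.
6. Average the four log fold changes, calculate a 95% confidence interval, and convert back to the ratio scale.
7. Show phospho-S6K alongside as evidence that rapamycin acted on the pathway.

If the interval is narrow and close to one, report that Thr46 phosphorylation is largely insensitive to 20 nM rapamycin at two hours in this line. If it is wide, you need more cultures to exclude a meaningful decrease. Keep the conclusion to the mutant, since wild-type 4EBP1 may behave differently.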